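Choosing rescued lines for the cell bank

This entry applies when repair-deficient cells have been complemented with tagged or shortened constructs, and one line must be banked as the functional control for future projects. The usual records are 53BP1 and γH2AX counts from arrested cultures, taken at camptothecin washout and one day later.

Require a neutral comet assay before banking any line as repair-competent. A construct can let foci disappear while breaks remain, which would compromise every later comparison.

1. Test every candidate, especially those with the fewest foci. The two stains depend on one pathway and can miss the same breaks.
2. Include wild type and empty vector. An inactive protein may obstruct backup repair and be worse than none.
3. Pilot the dose from 25 µM camptothecin for one hour. Tails must be clear but unsaturated to reveal differences.
4. Collect untreated, washout and 24-hour serum-free recovery samples with vehicle controls. Stain foci under identical conditions so that dose cannot explain a mismatch.
5. Tally apoptotic-looking comets separately, because death also fragments DNA.
6. Subtract control from treated mean tail moment in at least three independent experiments. Choose by the excess at 24 hours, which should match wild type, and record its ratio to the washout excess.
7. Withhold lines that lose foci but keep tails. Check them by premature chromosome condensation, which exposes fragments without cell division.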